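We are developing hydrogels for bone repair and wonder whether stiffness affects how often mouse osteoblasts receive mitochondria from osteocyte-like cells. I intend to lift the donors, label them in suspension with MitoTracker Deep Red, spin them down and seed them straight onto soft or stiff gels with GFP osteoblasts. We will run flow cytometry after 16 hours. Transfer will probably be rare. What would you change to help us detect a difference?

The biggest improvement is to label the donors in their flask a day before they touch a gel. Spinning removes the staining solution, but dye inside the cells continues to leak. Every osteoblast would be exposed, and that could overwhelm the few that really gain mitochondria.

Use 100 nM dye in complete medium at 37°C for 20 minutes, followed by PBS and five rounds of growth medium. Let the attached cells sit in clean medium at least overnight, preferably 24 hours, with identical timing for every batch. Discard the spent medium, rinse, collect the cells and give the pellet two 10 mL washes before seeding.

Your cytometer may see leakage that microscopy, the basis for this timing, misses. In every experiment, suspend donors in 0.4 µm inserts over osteoblasts on each gel for 16 hours. Take the positive percentage and subtract the unstained-donor value. Proceed if the remainder is about zero, the median is steady and the donors are still bright.

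Finally, verify any stiffness effect with a mitochondrial fluorescent protein, because touching cells might exchange dye without organelles.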